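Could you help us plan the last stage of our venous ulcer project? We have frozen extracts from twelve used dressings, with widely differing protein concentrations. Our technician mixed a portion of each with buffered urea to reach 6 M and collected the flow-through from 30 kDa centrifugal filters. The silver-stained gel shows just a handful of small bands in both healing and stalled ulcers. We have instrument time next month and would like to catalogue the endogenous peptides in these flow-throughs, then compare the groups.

A catalogue made from those tubes would understate the ulcers' peptide richness, and could make the groups seem alike simply because little was recovered from either. Filtration with urea as the only extractant reduces both visible bands and mass spectrometry identifications. Go back to the frozen extracts and add RapiGest or trifluoroacetic acid (TFA) ahead of the filter.

Begin with one plentiful extract. Prepare three aliquots, each adjusted to 280 µg of protein in 100 µL. Combine each with 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4. The first should contain RapiGest at a final 0.05%, the second 0.1% TFA, and the third neither. Allow 30 minutes at room temperature.

Transfer them to buffer-rinsed 30 kDa regenerated cellulose units and spin for 30 minutes at 10,000 g, the setting for dressing extracts. Follow with 100 µL of the corresponding buffer, pooling both flow-throughs from each unit.

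Next, silver-stain a 10–20% Tricine gel carrying about 22 µL of each pool and 1 µL of unfiltered extract. Extra bands with an additive show that the preparation was holding you back.

For identification, treat 80 µL of each pool with 5 µL of 10% formic acid and desalt on StageTips. Omit digestion, acquire LC-MS/MS data, and search with nonspecific cleavage at a 1% false discovery rate, with methionine oxidation and deamidation allowed. Rank the buffers by unique peptides, as protein counts may barely separate them. This pilot matters because the recipe rests on limited evidence and its absolute recovery is unknown.

Finally, process all twelve extracts with the best buffer. Divide one preparation over two filters to check repeatability, and do not be surprised if only a little over half the identifications are shared. Replicate preparations and injections before claiming that either group lacks a peptide. Meanwhile, label your current gel as urea-only recovery.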